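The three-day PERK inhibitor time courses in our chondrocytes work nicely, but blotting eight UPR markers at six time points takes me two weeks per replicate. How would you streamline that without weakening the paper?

I'd blot only the markers that need a protein readout across the full course and move the rest to qPCR. Keep all your biological replicates, since those matter more to the paper than a complete grid of blots.

1. Keep PERK, phospho-eIF2α with total eIF2α, and ATF4 at all six time points, since transcripts can't substitute for them. Judge whether inhibition holds from PERK itself, because other kinases phosphorylate eIF2α and ATF4 can fade without drug.

2. Measure CHOP, GADD34, spliced XBP1, BiP and HERPUD1 by qPCR from parallel wells. With two reference genes, twelve samples in technical triplicate fit on one 384-well plate.

3. Blot the remaining proteins only at baseline, the peak and 72 hours. Choose those times from your existing data and fix them before the next replicate. Your completed full panels can go in the supplement. If you use GSK2606414, keep phospho and total IRE1α wherever you claim a PERK-specific effect, since it can lower late IRE1α phosphorylation in some infected cells, though chondrocytes may differ.

4. Get several targets from each gel. Six vehicle and six treated samples fit on a 15-well gradient gel with a ladder and a pooled reference. Cut the membrane near 100 and 60 kDa to probe PERK, BiP and one smaller target at once, and image a total protein stain first for normalization.

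5. Run gels in parallel rather than stripping and reprobing. Two-color fluorescence gives phospho and total eIF2α together if the antibodies come from different species. With chemiluminescence, use duplicate gels.

6. Freeze lysates in single-use aliquots at equal concentration, then run each complete replicate together. Start the next culture while you blot.

That should bring the analysis down to about three or four working days per replicate. Try the new layout on leftover lysate first to confirm that it agrees with your earlier blots.

If the paper depends on protein kinetics for all eight markers, keep the panel and use steps four to six, or borrow a capillary western system, allowing time to revalidate antibodies. If you have only one replicate left, finish with the same panel on parallel gels so the data stay comparable.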